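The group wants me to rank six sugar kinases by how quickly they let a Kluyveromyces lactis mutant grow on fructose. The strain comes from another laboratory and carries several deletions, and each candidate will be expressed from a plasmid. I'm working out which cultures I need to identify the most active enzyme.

Could the host set the pace? One Saccharomyces cerevisiae deletion host does, hiding roughly 30-fold activity differences among pyruvate decarboxylases. For my kinases, that needs checking. I'll grow replicates on fructose of the wild-type parent and the mutant carrying empty vector, its native kinase or a weak but functional one. Native rescue should regain most of the parent's rate, about 70%, and clearly beat the weak kinase. If it does, I'll use growth. If it lags badly or merely ties, I'll rank by kinase activity in extracts.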